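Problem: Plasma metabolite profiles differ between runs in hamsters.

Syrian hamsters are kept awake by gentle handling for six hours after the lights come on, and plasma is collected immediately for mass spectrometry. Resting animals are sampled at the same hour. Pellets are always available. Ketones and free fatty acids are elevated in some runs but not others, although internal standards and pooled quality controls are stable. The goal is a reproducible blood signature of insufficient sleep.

Likely cause: Such profiles can arise when enforced waking shifts the balance between eating and energy use. Animals that undereat mobilize fat, while those that feed may look recently fed. Mice can lose around 5% of body weight with food present. Evidence is inconsistent across laboratories and may not transfer to hamsters, so confirm it locally.

Remedy:

1. Measure consumption, accounting for spilled, hoarded and pouched food. Compare final weight with each animal's mean at that hour on two baseline days.
2. If consumption increases, match rations or remove food from both groups. Keep weighing, because increased eating may not cover the cost of waking.
3. If weight decreases, pair-feeding alone leaves that cost unmatched. Include undisturbed hamsters without food or hoards for the same interval. Adjust restriction to match the loss, and confirm that they sleep.
4. Consider supplementing handled animals, with resting controls on the same diet. Verify stable weight, as this control is unvalidated.
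5. Sample at one circadian time before refeeding, and measure glucocorticoids to assess stress.

Favor metabolites that distinguish handled animals from both fed and fasted sleepers. Those reproduced by fasting may be nutritional.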